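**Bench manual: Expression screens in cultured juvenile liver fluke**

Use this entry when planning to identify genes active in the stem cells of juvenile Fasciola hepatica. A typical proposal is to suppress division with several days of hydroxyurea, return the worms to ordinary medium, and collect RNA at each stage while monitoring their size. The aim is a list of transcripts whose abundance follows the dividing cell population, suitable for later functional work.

1. Never infer renewed proliferation from size. After seven days in 25 mM hydroxyurea, Italian-strain juveniles grow within three days of washout while EdU-positive nuclei remain scarce.
2. Start by comparing cultures with and without 50% chicken serum, which needs no recovery phase. Look for higher *nanos* and *ago-2* with serum at four days, and severalfold more labelled nuclei after seven days in EdU.
3. Before filtering with hydroxyurea, measure those markers and 24-hour EdU labelling at treatment's end and three and seven days later. Include age-matched controls to allow for development.
4. Require candidates to rebound only if labelling and markers both do, since you could otherwise lose genuine genes.
5. If both stay low, first reduce the dose and recheck, as reversibility is unproven at lower doses. If you retain 25 mM, try the untested filter of advancing genes that fall and stay low.
6. If markers persist without labelling, abandon drug filtering, because it could miss retained transcripts.
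7. Accept candidates only after in situ co-localisation with a 24-hour EdU pulse in untreated worms.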